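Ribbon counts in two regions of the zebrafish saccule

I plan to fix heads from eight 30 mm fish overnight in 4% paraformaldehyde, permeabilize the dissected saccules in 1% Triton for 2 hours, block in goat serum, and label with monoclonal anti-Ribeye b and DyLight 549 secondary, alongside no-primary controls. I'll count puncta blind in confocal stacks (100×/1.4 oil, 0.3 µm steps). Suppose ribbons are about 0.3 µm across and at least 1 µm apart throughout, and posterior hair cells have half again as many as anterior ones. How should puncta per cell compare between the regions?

At 0.3 µm across, the ribbons are close to the diffraction limit, so each punctum's apparent size and shape will partly reflect the optics. For counting, though, what matters is whether neighbours merge. A 1.4 NA confocal resolves roughly 0.25 µm laterally and 0.6 to 0.8 µm axially at this wavelength, so ribbons at least 1 µm apart will appear as separate spots, and 0.3 µm steps will catch each in two or more sections. Both regions have the same ribbon size and receive the same staining in a thin, well-permeabilized epithelium, so there is little reason for detection to favour either one.

Posterior hair cells should therefore show about 1.5 times as many puncta per cell as anterior ones, with roughly one punctum per ribbon. For example, 10 per cell anteriorly would correspond to about 15 posteriorly. Count each spot once through the three-dimensional stack, and compare the regions as paired means within each of the eight fish.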